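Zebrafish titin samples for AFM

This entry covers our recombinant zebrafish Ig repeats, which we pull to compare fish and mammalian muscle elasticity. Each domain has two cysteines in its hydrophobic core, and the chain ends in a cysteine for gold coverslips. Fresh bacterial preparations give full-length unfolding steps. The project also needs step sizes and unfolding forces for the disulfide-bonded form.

A quick peroxide test could wrongly suggest that these domains cannot form disulfides, because core pairs can resist peroxide for days.

1. Incubate overnight in 0.3% peroxide plus 1 mM CuCl₂, the catalyst. Exclude reductants and chelators, which defeat the reaction.
2. Compare 4 °C with room temperature by counting shortened steps, since these conditions are established for few constructs.
3. Give 20 mM TCEP for 30–60 minutes on ice, which frees the anchor but spares buried bonds.
4. Gel-filter to remove reagents, and check intact mass for damage.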